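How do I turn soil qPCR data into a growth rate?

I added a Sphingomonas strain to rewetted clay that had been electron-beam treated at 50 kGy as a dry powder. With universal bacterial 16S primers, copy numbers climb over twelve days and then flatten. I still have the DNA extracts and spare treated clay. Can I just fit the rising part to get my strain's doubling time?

You first need to establish whose DNA increased. Some bacteria can withstand that dose in dry clay and proliferate after rewetting, and universal primers amplify them too. Rerun your extracts with strain-specific primers and fit those values. Also incubate replicate portions of wetted, uninoculated clay for twelve days, plating periodically and keeping the plates at least a week. Plating matters because dead cells also leave DNA. If colonies emerge, autoclave the moist clay, retest it and repeat the experiment, since competition may have slowed your strain.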